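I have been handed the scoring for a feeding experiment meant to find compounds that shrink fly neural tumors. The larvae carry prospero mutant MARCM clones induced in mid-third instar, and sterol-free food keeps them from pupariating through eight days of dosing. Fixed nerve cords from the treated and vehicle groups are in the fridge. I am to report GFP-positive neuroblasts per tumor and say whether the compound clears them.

What would a missing green cell mean? After a week in these larvae, late-induced mutant neuroblasts become quiescent-like, and many lose GFP while keeping Miranda. I could mistake dormancy for clearance. So I will stain for Miranda, find the contiguous clusters of surplus neuroblasts with the green channel hidden, and count every member. Uninduced larvae of matching age and diet will show me which solitary normal neuroblasts to omit. Only then will I score the GFP-positive share, separately for each group, since dosing might change it. My verdict must rest on the Miranda counts.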